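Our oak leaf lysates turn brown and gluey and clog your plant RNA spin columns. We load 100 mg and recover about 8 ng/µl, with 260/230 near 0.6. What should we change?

I'd switch to a CTAB lysis with a chloroform extraction before anything touches a column, and drop to 30 to 50 mg of leaf. The browning is oxidised phenolics and the glue is mostly polysaccharide, and standard guanidine buffers cope poorly with both in oak.

- Make up 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA. Warm it to 65°C and add 2% beta-mercaptoethanol in the hood just before use.
- Grind the leaf finely in liquid nitrogen and add 1 ml of buffer before it can thaw. Vortex and incubate for 10 minutes at 65°C.
- Extract twice with an equal volume of 24:1 chloroform:isoamyl alcohol, spinning at 12,000 g for 10 minutes and leaving the interface well alone.
- Add a third of a volume of 8 M LiCl, leave overnight at 4°C, and spin cold at full speed for 25 minutes. This brings down the RNA and leaves most polysaccharide behind.
- Wash with 70% ethanol, dissolve in water, and use your columns for cleanup with DNase and an extra wash. Elute in 30 µl.

For a same-day version, mix the aqueous phase with half a volume of ethanol and load it straight onto the column. If you need small RNAs, precipitate with isopropanol and use a cleanup designed to retain them, since LiCl recovers them poorly.

Try four samples first, aiming for a pale pellet and a 260/230 above about 1.8. Persistent browning calls for 4% PVP and quicker handling. If the extract is still gluey, wash the frozen powder in cold sorbitol buffer with PVP and mercaptoethanol before lysis. Check yield by Qubit and integrity on a gel, because absorbance ratios are unreliable at 8 ng/µl.

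If you can collect again, choose young, just-expanded leaves and freeze them at the tree, as they usually give much more RNA than tough late-season ones.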